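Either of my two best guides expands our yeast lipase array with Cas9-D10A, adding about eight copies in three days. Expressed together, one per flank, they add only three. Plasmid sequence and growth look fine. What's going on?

Most likely the two nicks interfere because both are strong. Expansion is thought to occur when a fork copies the array, breaks at a nick beyond it, and restarts in an earlier repeat. Frequent breaks on the other flank may disrupt that repair, though the mechanism is unproven. I'd keep your better guide and give it a weaker partner on the other flank, since an unequal pair can beat both solo rates added together.

Start with a partner that adds about three or four copies alone in this strain, and also try one that adds almost none. The best ratio depends on the array, so pick the pair with the largest gain.

These are the explanations I'd consider, likeliest first:

1. The nicks compete or promote losses. Besides interrupting productive forks, breaks on both sides can be repaired by annealing between repeats, which deletes copies. If a weaker partner doesn't help, alternating the guides in separate rounds avoids simultaneous nicks.
2. The guides share limiting Cas9, or are poorly expressed together. Sharing alone should still give roughly eight copies when both guides are equally good, so total nicking would have to fall as well. Separate promoters and terminators, or stronger nickase induction, should help.
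3. The guide plasmid rearranges in yeast. Repeated promoters and scaffolds can recombine even when the original prep sequences perfectly. PCR across the cassettes from day 3 cells, and switch to different promoters if you see a shorter band.

The quickest way to separate these is to pair each guide with a non-targeting guide in the same dual construct. Run those beside the singles, the original and unequal pairs and a no-guide control, using three transformants each, the same starting copy number and matched generations. If the dummy pairs gain about eight, the second nick is responsible. If they also gain three, look at expression or the plasmid.

Measure a dozen colonies from the two-guide culture too, or get spanning nanopore reads. A mixture of expanded and shortened arrays points to losses, whereas uniformly small gains suggest fewer productive events.

In the meantime, run your better guide for six to nine days, bank the best clones, and check lipase activity as you go, because secretion may plateau before copy number does.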